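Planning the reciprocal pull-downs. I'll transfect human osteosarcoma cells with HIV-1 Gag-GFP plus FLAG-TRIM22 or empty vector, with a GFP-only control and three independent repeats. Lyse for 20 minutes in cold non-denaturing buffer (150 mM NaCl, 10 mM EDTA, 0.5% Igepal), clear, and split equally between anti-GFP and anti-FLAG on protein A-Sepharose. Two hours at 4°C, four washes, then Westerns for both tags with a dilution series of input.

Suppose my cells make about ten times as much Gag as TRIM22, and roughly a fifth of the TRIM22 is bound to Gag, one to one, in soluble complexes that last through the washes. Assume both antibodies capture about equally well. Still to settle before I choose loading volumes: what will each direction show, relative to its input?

For every 100 molecules of TRIM22 there are 1,000 of Gag and 20 complexes. Those complexes contain 20% of the TRIM22 but only 2% of the Gag, so the question is whether any handling step distorts these proportions.

The mild lysis preserves RNA, which Gag binds and which could bridge the proteins. EDTA also releases RNA from ribosomes and can strip zinc from nucleocapsid and TRIM22. However, the stated complexes survive the washes, so neither effect overturns the arithmetic. RNA would have to create substantial additional complexes to alter recovery, and nothing given suggests that. An RNase-treated aliquot would address the separate question of what holds them together.

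The beads can retain some Gag nonspecifically. Background approaching 1% of input would seriously obscure the weaker direction, but clearing and four washes should usually keep it below that. The anti-FLAG precipitation from Gag-GFP plus empty vector measures it directly.

The antibodies also elute, and their heavy chain, at roughly 50–55 kDa, runs close to FLAG-TRIM22 at roughly 58 kDa. This can obscure the band if the secondary recognises the precipitating antibody, but directly conjugated anti-FLAG largely avoids it. Gag-GFP, at roughly 82 kDa, runs clear.

Both directions should therefore work, with about a tenfold difference relative to input. Anti-GFP should recover up to 20% of input TRIM22, whereas anti-FLAG should recover up to 2% of input Gag. At 50% bait capture, these become 10% and 1%. The absolute amount of partner is about the same in each, and GFP-only controls should be near blank. Load generous, equal fractions of the eluates, with input standards spanning roughly 2.5–20% for TRIM22 and 0.25–2% for Gag, calculated against the lysate represented in each eluate lane. Use smaller aliquots to measure bait recovery. A faint Gag band relative to input is the expected reciprocal result.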